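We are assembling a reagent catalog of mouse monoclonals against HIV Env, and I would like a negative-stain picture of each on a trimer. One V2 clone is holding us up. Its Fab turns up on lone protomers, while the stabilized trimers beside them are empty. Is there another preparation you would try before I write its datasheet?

Yes, and don't label it trimer-disrupting yet. It may bind only when protomers rotate apart while staying assembled, in the occluded-open state. Find out whether it neutralizes better without the N156 glycan, which steadies the apex. If it does, put N156Q into your soluble trimer, keeping N160 and the other stabilizing changes. Intact complexes may then become obvious. Check PGT145 binding before purifying with it, and confirm assembly by EM before adding Fab, because some N156 mutants lose that binding and yield more malformed particles. Only a few macaque Fabs support this, so include the parent.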